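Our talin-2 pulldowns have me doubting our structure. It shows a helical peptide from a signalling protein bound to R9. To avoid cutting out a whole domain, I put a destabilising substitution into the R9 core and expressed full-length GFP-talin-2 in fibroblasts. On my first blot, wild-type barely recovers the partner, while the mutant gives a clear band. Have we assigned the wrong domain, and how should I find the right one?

R9 may well be correct. It also binds the talin head to hold the molecule closed, so destabilising it can expose other rod bundles. Their combined binding can exceed what you lost, especially when wild-type starts out largely masked. A single substitution offers no protection against this.

1. Repeat the comparison until you have at least three experiments, each with GFP alone. Report partner per captured talin, since ratios to a nearly blank wild-type lane are unstable.

2. Replace the peptide's most buried hydrophobic residues with alanine in the partner. The gained band should disappear.

3. Model the motif against each bundle with AlphaFold Multimer, joining the segments of R7 around the inserted R8. Favour low interchain predicted aligned error and agreement among the five top models, provided a known binder and non-binder separate.

4. Pull down with short fragments covering R9, the candidates and a predicted non-binder. Omit the dimerisation helix, which could recruit endogenous talin.

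If R9 and other fragments bind, you have several sites. Exposure is still only a plausible explanation, so test an independent activating mutation with and without your substitution.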